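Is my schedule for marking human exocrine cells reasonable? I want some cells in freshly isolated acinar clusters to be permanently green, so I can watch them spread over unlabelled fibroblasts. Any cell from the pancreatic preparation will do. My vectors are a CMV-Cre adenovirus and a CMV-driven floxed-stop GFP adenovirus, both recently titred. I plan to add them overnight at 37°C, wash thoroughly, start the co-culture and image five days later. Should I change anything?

Green cells arise in this system when both vectors enter the same cell, Cre is expressed, and the stop cassette is removed from the reporter. The yield therefore depends on delivery and on whether the promoter driving Cre is active.

That second requirement causes trouble when Cre is driven by the Amylase promoter. Human acinar cells rapidly lose their identity at 37°C, so that promoter fades during a warm exposure. In that situation, transducing overnight at 4°C and then washing and rewarming labels more cells, because cold keeps them differentiated during delivery.

Your Cre is driven by CMV, which does not depend on acinar identity and keeps working as the cells become duct-like. You have no need to hold them in their original state, so go ahead overnight at 37°C.

Wash well so that free virus does not reach the fibroblasts, include a reporter-only well to check background, and image as planned. Green will mean that a cell came from the pancreatic preparation, which is all your question requires.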